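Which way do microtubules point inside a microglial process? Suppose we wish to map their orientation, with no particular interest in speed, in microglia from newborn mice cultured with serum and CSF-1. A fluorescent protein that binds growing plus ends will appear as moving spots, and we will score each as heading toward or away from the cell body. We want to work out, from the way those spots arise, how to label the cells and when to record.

A hurried design would demand strong expression throughout the culture, rule out standard AAV, and settle on mRNA or a microglia-evolved capsid with a 5-7 day wait. The measurement requires much less.

First, the reporter gathers at growing ends, so a comet's direction reveals its microtubule's orientation. Among growing microtubules, the plus-end-out fraction is N_out / (N_out + N_in), where each N counts comets traveling in that direction.

Second, counting requires separate spots. Excess reporter raises the background and coats the microtubule shaft, so low expression is desirable.

Third, the fraction is calculated within a cell, so only some cells need the label.

We therefore need modest expression in a subset of cells. In neonatal mouse microglia with serum and CSF-1, single-stranded AAV-DJ provides that two days after infection. This may reflect the capsid itself or a general permissiveness of such cultures, and the procedure is the same either way.

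Grow triturated P2-P3 brains in DMEM with 10% FBS for 10-14 days. Release the microglia by shaking for 60 minutes at 300 rpm, and keep them for at most four days on collagen IV-coated glass, adding 10 ng/mL CSF-1 to the medium. Use a CBh-driven plus-tip eGFP vector, with volume in mL equal to cell number × 5 × 10^4, divided by the titer in genomes per mL. After two days, collect 300 spinning-disk frames at one-second intervals and score comet directions.

Finally, performance differs between laboratories, and microglia can detect vectors. The first run must therefore compare untreated, virus-only and 5 µg/mL LPS wells at 48 hours for labeled fraction, trackable comets, survival, and Nos2, Ptgs2 and Il1b expression. The expected outcome is distinct comets in healthy, unactivated virus-only cells. Otherwise, try altering the dose or lot, and then mRNA or a specialized capsid.

For this map, infect with AAV-DJ at an MOI of 5 × 10^4 one day after plating, with the controls alongside, and record the processes 48 hours later.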